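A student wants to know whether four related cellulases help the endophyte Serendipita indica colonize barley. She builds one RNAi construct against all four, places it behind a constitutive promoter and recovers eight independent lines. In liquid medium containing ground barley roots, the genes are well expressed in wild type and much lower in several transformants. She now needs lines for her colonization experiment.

**Do her results establish knockdown in barley?**

No. Even with constitutive expression of the construct, targets silenced in medium can match or exceed wild type inside plants. Evidence is limited to a few pathogens, so her endophyte needs testing.

**What should she measure before choosing?**

She should quantify each cellulase in early and established root colonization, with triplicates of every line, wild type and empty vector. She normalizes to fungus-specific references, then to wild type in roots harvested alongside.

**Which lines qualify?**

Those with all four genes reduced in roots qualify. Otherwise, normal colonization could simply reflect an unsilenced cellulase.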